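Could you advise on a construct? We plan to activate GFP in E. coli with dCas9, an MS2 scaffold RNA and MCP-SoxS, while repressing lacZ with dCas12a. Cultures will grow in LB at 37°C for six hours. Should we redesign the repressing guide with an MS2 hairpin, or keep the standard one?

Running two unlike guides together raises the question of a common supply, since one user can deprive another. On rapid test strips, for instance, excess detector antibody can fade the line, probably by occupying sites that the capture antibody needs.

When guides share dCas9, a plain sgRNA can suppress activation, apparently by outcompeting the scaffold RNA. The remedy is MS2 on both, which still permits repression downstream of a promoter. Labs report mixed results, so check with a targetless guide if you ever build that version.

Your repressor, however, uses dCas12a, and these proteins don't load each other's guides. Keep the standard guide, aim it at the lacZ promoter or early template strand, and measure both outputs as usual.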